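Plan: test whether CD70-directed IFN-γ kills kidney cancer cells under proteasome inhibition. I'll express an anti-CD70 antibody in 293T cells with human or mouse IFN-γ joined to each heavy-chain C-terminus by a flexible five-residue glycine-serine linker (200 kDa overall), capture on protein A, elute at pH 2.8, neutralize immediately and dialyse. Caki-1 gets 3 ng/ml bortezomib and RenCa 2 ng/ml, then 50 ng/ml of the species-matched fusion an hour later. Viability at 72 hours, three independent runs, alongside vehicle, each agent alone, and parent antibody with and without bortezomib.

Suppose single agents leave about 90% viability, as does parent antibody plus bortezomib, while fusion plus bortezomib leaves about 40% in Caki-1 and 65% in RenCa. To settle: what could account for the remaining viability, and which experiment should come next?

Could tethering have weakened the IFN-γ enough to explain the survivors? At 50 ng/ml the fusion is 0.25 nM, equivalent to roughly 8 ng/ml free cytokine, well above what half-maximal signalling usually needs. The paired heavy chains favour dimerization, and CD70 binding should concentrate the cytokine at the surface. Only a large loss of potency would matter, and both fusions evidently work, since they lower viability where parent antibody does not.

The bortezomib doses, about 8 and 5 nM, are barely toxic alone and its dose response is steep, so many cells may be incompletely sensitized. Cells also vary in their death threshold, and survivors can divide during the 72 hours. RenCa's higher viability could reflect its lower dose as well as intrinsic resistance.

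Incomplete sensitization is the likeliest explanation. Next I'll titrate bortezomib against fusion in both lines, keeping the same controls and counting live and dead cells through 96 hours, to see whether killing approaches completion or leaves a resistant fraction.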